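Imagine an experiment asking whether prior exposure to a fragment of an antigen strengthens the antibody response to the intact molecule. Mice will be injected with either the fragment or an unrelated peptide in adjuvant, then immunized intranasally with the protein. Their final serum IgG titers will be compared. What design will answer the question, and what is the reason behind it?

Carry an adjuvant-only group through the full immunization schedule. At least one unrelated peptide lowers the final titer about threefold, so a fragment that changes nothing can seem to enhance it.

That drop is established for one peptide, antigen and regimen in female BALB/c mice, but its generality and cause are unknown. A response to the control might divert immune resources, or the particular peptide or preparation might be responsible. The design works either way. Compare log titers by ANOVA, and conclude enhancement only when the fragment outperforms both adjuvant alone and the unrelated peptide.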